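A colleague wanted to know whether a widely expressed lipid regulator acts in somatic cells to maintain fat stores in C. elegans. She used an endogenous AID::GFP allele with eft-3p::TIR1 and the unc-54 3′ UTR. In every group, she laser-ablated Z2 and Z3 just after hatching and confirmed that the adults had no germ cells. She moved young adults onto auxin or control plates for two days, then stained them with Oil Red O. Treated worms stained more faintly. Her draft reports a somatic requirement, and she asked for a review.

Her reading is sound for the animals she studied.

A reviewer has reason to pause at this driver. Under prolonged auxin exposure, it can remove much of a tagged protein from the germ line as well as the soma. In intact worms, a somatic claim therefore needs a direct measurement of the germline protein, together with a comparison of sun-1p::TIR1 against drivers for individual somatic tissues. Laboratories have had mixed experiences, and the supporting evidence concerns a single target, so readers using intact animals should measure germline loss for themselves.

Here, Z2 and Z3, the founders of the germ line, were destroyed well before auxin was added. With no germ cells present, degradation in germ cells cannot explain the difference between her groups. She can complete the analysis in the normal way.

First, she should verify that somatic GFP falls on auxin. She should subtract the signal of untagged worms from both the treated value and the value for tagged worms lacking TIR1, then divide the former by the latter. Doing the same for untreated TIR1 worms will reveal any basal degradation.

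Second, she should include ablated worms lacking TIR1, with and without auxin, to exclude an effect of the compound on fat.

Third, she should fix and stain age-matched groups together, photograph them under identical illumination, and quantify the same body region with the labels concealed.

Finally, she should repeat the experiment on separate days and treat those repeats as her biological replicates.

Provided the difference depends on both TIR1 and auxin, she can state that the regulator is needed in the soma to maintain fat in worms without a germ line. That description of the animals belongs in the sentence because ablation itself alters fat metabolism. No further drivers are required for this claim.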